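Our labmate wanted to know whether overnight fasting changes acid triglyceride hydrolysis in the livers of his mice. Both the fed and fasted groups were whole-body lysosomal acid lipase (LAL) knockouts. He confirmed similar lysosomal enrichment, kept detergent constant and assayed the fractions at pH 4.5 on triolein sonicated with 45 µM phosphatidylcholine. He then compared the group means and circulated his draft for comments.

Keep the assay and the comparison as they are. Phosphatidylcholine alone causes trouble when the aim is to measure LAL or show its loss. The enzyme depends on negatively charged phospholipids for full activity, so without them a wild-type reference reads too low and may be indistinguishable from a knockout. Such an experiment calls for adding phosphatidylinositol.

Here, every animal lacks LAL throughout its body. Neither group contains any for the emulsion to underactivate, and no other cell type can supply it. The hydrolysis he measured belongs to other lipases, which work without added anionic lipid. Plain phosphatidylcholine is an appropriate emulsifier for them.

He should finish the analysis in the ordinary way, treating each mouse as one observation and using blank-corrected rates normalised to protein and incubation time. The draft should show the individual values and the fasted-minus-fed difference with a confidence interval, supported by a two-sample test. He can interpret that difference as the effect of fasting on LAL-independent acid triglyceride hydrolysis in these fractions.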